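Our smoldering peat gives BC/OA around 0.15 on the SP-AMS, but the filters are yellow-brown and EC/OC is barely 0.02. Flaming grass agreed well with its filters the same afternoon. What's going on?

The SP-AMS ratio is probably too high. Yellow-brown filters indicate brown carbon with little soot, and EC/OC of 0.02 implies BC/OA near 0.01 once you convert OC to organic mass.

If the tungsten vaporizer is fitted, my best bet is organic material being counted as BC. Smoldering organics can produce C5+ and larger clusters, probably by charring in the laser. This matters little in sooty grass smoke but can dominate in peat smoke, and laser-off subtraction cannot remove ions the laser creates.

Fit clusters through C25+, separating C5+ from C2H4O2+ at m/z 60, and see whether the larger ones dominate in peat. Recalculate both burns and the calibration from C1+ to C4+ only, since C5+ itself tends to lead the excess. Organics also inflate C1+, so constrain it from C3+ using your calibrant's ratio, checking m/z 36 for HCl+ overlap. Divide by laser-on OA. If this is the cause, peat should fall toward the filter value while grass changes much less.

If you run laser-only, the likelier cause is missing OA. Most peat particles contain no BC and pass through undetected, so your ratio describes only the absorbing minority. You would need total OA from the filters or another instrument.

Also compare absolute concentrations over the filter period: BC against EC, and OA against roughly 1.6 times OC. That shows which half of the ratio is wrong.

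If excess BC survives correction, check the next burn with an SP2, if available, though its laser can also char organics. Meanwhile, use the filter value, treating it as a likely upper limit because charring can inflate peat EC.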